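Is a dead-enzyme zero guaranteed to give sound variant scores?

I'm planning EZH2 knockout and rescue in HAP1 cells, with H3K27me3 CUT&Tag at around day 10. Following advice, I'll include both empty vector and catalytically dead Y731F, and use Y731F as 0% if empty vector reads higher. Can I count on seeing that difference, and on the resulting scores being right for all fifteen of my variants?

Your design is right, but neither outcome is guaranteed. Empty vector retains more H3K27me3 than Y731F by CUT&Tag in bulk K562 knockouts at day 14. A different line, an earlier harvest or a clonal knockout may behave differently, which is why you measure both. Where the gap exists, an empty-vector zero takes too much away from variants that share the dead rescue's background, so weak ones can look inactive and inactive ones score negative.

1. Run wild type, variants, Y731F and empty vector together, with only the insert differing. A working K562 recipe to adapt uses 30,000 Cas9-expressing cells, 200 µl guide virus and 200 µl rescue or empty-vector virus in 700 µl with 8 µg/ml polybrene. Add 10 µg/ml puromycin on day 2, sort for matched expression on day 7 and harvest on day 14. Titrate the puromycin for HAP1.

2. Check that each variant expresses and assembles normally. An unstable or unassembled protein may not share the Y731F background, so report that defect separately and don't read its score as catalytic activity.

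3. For the rest, use normalized signal S to calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).

4. Enter empty vector into that formula too. Its distance above zero, judged against your replicate scatter, tells you whether the baseline affects your scores.

5. If you find a gap and need its cause, deplete EZH1 in both baseline arms and confirm the depletion. A gap that closes points to compensation by EZH1. One that stays points to leftover EZH2 being suppressed by the dead protein, or to some other effect of that protein. You can skip this step for scoring, because Y731F is a useful matched control under either main explanation.

If your baselines match, use whichever you prefer. If empty vector is higher, make Y731F your 0% and publish the empty-vector value with the variant scores.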